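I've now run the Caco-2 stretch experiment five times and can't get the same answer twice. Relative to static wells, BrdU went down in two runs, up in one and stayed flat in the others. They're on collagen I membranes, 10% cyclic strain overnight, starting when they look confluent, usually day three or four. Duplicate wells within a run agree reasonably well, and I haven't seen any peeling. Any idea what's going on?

My best bet is that you're stretching a different kind of monolayer each time. Caco-2 cells look confluent well before they finish packing, polarising and slowing their growth, and day three or four falls in that transition. Agreement between duplicates points to something shared by the whole run, such as starting state.

Seed a counted number, say 100,000 per cm², from subconfluent flasks within a narrow passage range, and start at a fixed time. First, though, check your existing images: plot each run's stretch effect against static nuclear density and static BrdU fraction. A trend would support this explanation.

Next I'd suspect feeding and pulse timing, since fresh serum produces a wave of S phase that can coincide with an overnight endpoint. Use one serum lot, feed 24 hours before starting, fix the duration and frequency, and add BrdU for the final hour. Delivered strain could also drift, so measure it using marks on a loaded membrane.

For the next run, stagger seeding so you can stretch subconfluent, newly confluent and five days postconfluent wells together, each with static controls. If the response tracks age, choose one stage and repeat it three times. If it still wanders around zero, the true effect may be small, and I'd sample at 6 and 24 hours before abandoning these conditions. Stretch can also activate growth-promoting FAK at matrix adhesions, masking inhibition from junctions. That may not hold in Caco-2, so check whether phospho-FAK rises, and if so compare stretched and static wells with FAK inhibited before and throughout the run.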